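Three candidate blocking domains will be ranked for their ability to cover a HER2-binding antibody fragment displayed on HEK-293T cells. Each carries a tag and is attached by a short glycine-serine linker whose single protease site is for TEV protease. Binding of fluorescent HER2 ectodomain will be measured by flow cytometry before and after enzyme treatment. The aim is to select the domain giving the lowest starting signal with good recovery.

Host cleavage matters when a linker is a broad substrate for matrix metalloproteinases (MMPs). HEK-293T produces MMP-2, -11, -15, -16 and -17, which can leave such constructs almost fully active. In that setting, marimastat gives only partial protection, and complete masking calls for deleting all five genes, although laboratories differ in their findings and each construct needs checking.

These linkers are cut by TEV protease, which human cells do not make. The study will therefore use ordinary HEK-293T without inhibitor.

1. Transfect cells at about 70% confluence with each candidate, the unmasked fragment, or empty vector as the mock. Run three independent transfections.

2. Replace the medium with Opti-MEM after 24 hours and collect cells after 48 hours.

3. Divide each sample in two. Incubate one half with TEV protease and the other with buffer, keeping time and temperature equal. Treat the unmasked control in the same way to reveal any effect of handling.

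4. Wash the cells, then stain with fluorescent HER2 and an antibody against a part of the construct retained after cleavage. Gate on live single cells and normalize binding to surface expression.

5. Compute leak as (undigested − mock)/(unmasked − mock) and recovery as (digested − mock)/(unmasked − mock). Report each replicate along with the mean.

6. Run the routine western blot to verify that untreated protein is full length, and that TEV treatment removes the tag and shifts the band downward.

7. Among candidates that recover roughly the unmasked signal, select the one with the least leak. If differences fall within replicate variation, prefer the better-expressed construct.

Binding by intact, untreated protein will be read as incomplete coverage by the blocking domain. If all three candidates bind appreciably before digestion, the next step will be to improve the masks.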